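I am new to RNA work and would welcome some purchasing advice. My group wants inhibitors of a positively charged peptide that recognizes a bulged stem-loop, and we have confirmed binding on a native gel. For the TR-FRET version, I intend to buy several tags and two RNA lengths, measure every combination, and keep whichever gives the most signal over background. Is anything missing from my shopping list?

Add the reagents that ought to switch the signal off, and let them pick the winner. You need RNA without the bulge and peptide with its key arginines replaced, each in labeled and unlabeled form, as well as both normal partners without labels.

Include FLAG-peptide, europium anti-FLAG and a minimal Cy5 stem-loop among your candidates. For Tat-TAR, this arrangement gives a moderate signal that competitors readily reduce. Biotin-streptavidin, whichever partner carries it, can give intense emission that barely responds, and extra RNA length can add nonspecific signal too. Your proposed ranking could therefore favor the assay least able to find inhibitors.

Measure acceptor emission at 665 nm over donor emission at 615 nm, and ask three questions of each combination. Does each labeled mutant fall toward the peptide-free control? Do the normal unlabeled partners compete? Do the unlabeled mutants fail to compete? Tune concentrations only when all three answers are yes.

The warning about streptavidin comes from a single binding pair and buffer, so let those answers determine whether it suits yours.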